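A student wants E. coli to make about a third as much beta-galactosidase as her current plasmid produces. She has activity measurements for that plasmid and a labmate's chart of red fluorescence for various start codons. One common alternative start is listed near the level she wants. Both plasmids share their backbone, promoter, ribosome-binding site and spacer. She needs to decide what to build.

**1. Will the listed codon deliver her target?**

She cannot tell. The coding region also affects initiation, so even common starts can shift severalfold and trade places between genes.

**2. What should she build?**

She should make a lacZ pool with all three start bases randomized, assay activity per cell against the parent, then sequence, remake and recheck clones near one third.

**3. Can she omit codons that gave no fluorescence?**

She should keep them. A start that is silent on the reporter may give just the activity she needs on lacZ.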